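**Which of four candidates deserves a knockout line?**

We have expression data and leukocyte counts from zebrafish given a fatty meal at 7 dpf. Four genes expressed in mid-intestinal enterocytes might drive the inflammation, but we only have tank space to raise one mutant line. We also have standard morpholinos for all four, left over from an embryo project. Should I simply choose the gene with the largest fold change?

Fold change does not tell you which gene the response needs. Knock each one down first by putting your existing morpholinos in the water.

Egg injections largely wear off by 7 dpf, and people often dismiss soaking because they expect plain oligo to stay outside cells or in endosomes. However, specialized mid-intestinal enterocytes take it up by pinocytosis, and enough gets through to work without gavage or a carrier.

1. Prepare each morpholino at 20 µM in fish water (20 nmol per ml), with a matched control for siblings. Refine the dose with a series spanning that value.
2. Start soaking at 6 dpf, feed after 24 hours, and keep the oligo present throughout the challenge. Allow about 48 hours for stable proteins.
3. Map uptake with fluorescein-tagged oligo. It should match the segment stained histochemically after two hours in 10 mg/ml horseradish peroxidase. By flow cytometry, expect label in cytokeratin-positive epithelium but not macrophages or neutrophils.
4. Measure knockdown locally, since unaffected tissue dilutes it. For splice blockers, pool 50–100 dissected intestines, sort fluorescein-positive cells, and run quantitative RT-PCR against tagged-control cells. For translation blockers, measure protein.
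5. As a positive control, soak GFP larvae for 48 hours in anti-GFP morpholino, untagged so that fluorescein cannot hide the partial dimming. Corrected fluorescence = integrated density − (area × mean background).
6. Count leukocytes at the uptake segment. Confirm hits with an independent oligo and a dose response, and feed fluorescent microspheres to exclude altered intake or transit.

Give your tanks to the gene whose verified knockdown most convincingly weakens the response. Negatives remain candidates, because residual protein may suffice, and complete or gut-wide loss requires genetics. Do not assume an effect in the anterior intestine, where much fat is absorbed, or in other organs. The evidence is thin, and neither other ages nor persistence after washout is established, so do run the checks.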